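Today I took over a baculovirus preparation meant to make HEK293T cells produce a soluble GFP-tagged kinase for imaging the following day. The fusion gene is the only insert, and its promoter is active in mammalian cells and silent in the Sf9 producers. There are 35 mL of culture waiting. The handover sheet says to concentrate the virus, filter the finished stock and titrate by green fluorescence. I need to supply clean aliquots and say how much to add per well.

The last filtration deserves a moment's thought. It causes trouble when virions must carry ready-made protein from the insect cells, lying free between envelope and nucleocapsid. In that setting, filtering a concentrate can badly reduce protein delivery with little effect on titre.

Our promoter is silent in Sf9 cells, though, so there is no kinase fusion to package. The HEK293T cells will make all of it from delivered DNA. Stocks used that way tolerate filtration, and the green titre measures the very activity I need. I will follow the sheet.

1. I will remove cells and debris at 4,000 × g for 10 minutes.
2. I will spin the supernatant at 80,000 × g for 90 minutes and gently resuspend the pellet in 1 mL of ice-cold sterile PBS at pH 7.4.
3. In the cabinet, I will pass the concentrate through a sterile 0.45 µm PVDF filter and divide it among sterile tubes.
4. I will culture a little of it, because that pore size does not guarantee sterility. Any growth means starting again.
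5. I will put a dilution series on known numbers of HEK293T cells, keep an untreated well for gating, and centrifuge the plate at 600 × g for 30 minutes.
6. After 24 hours, I will count green cells by flow cytometry. With N cells per well and V mL of stock turning 10% green, the titre is 0.1 × N ÷ V transducing units per mL.
7. I will calculate the volume per imaging well by multiplying its cell count by the desired units per cell and dividing by the titre.
8. Tubes needed within two weeks will stay at 4 °C. The rest will get 5% glycerol and go to −80 °C, with a fresh titration after thawing.

The filtered stock can then go to the microscope users on the strength of its titre and a clean culture.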